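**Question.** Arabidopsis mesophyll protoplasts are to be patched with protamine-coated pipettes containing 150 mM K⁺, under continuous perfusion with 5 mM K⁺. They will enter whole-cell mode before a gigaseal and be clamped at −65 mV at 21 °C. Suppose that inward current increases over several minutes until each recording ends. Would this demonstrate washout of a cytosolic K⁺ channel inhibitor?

**Model answer.** Accumulation of bath K⁺ from broken cells is a natural worry, but perfusion removes it. More seriously, two influences begin together and continue throughout. Wherever the conditions of observation start at the same moment as the proposed process, a time course alone cannot separate their effects.

Here dialysis and the negative clamp both begin at break-in. Protoplasts entered without a gigaseal often develop inward current under negative holding, which builds until the cell fails. The cause is unknown, and the evidence is limited to one laboratory. Claiming an inhibitor would thus risk presenting a failing recording as channel regulation.

The experiment should be run with a 0 mV command, set before contact, even though K⁺ channels remain open there. Holding current then usually decreases and settles within ten minutes. After checking input resistance and access with small steps, follow the gated conductance over time using one-second pulses, with 20–30 seconds at 0 mV between them, and treat any growing inward holding current as a warning of cell loss.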